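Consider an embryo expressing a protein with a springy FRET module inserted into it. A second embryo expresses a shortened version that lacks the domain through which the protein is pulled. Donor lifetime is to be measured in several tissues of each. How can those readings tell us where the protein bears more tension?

Pulling separates the fluorophores, lowering FRET and lengthening lifetime. Write each reading as a construct's own offset plus a contractility-dependent increase. Sensor minus control isolates that increase only when the offsets match. Controls usually read shorter, but mouse limb bud NEMP1 and nesprin-2G sensors read below theirs and still shorten on relaxation, so matching cannot be assumed.

Therefore compare means and localisation, define zero FRET with donor alone, and relax both constructs alongside vehicle. Report within-sensor differences until the control reads shorter and holds steady while the relaxed sensor moves towards it.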